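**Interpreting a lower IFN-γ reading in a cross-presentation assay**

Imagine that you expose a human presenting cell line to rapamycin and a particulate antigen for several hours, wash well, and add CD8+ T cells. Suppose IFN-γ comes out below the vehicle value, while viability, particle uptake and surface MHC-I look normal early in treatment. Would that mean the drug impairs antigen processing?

**Meaning.** That result cannot establish impaired processing. Unfixed T2 and EBV-transformed B cells presenting gp100 to cloned T cells give this pattern after about seven hours in 0.1–1 μM rapamycin. They also elicit less IFN-γ with minimal peptide, which skips processing altogether. With other cells or epitopes, check whether the same happens.

**Likely cause.** A step shared by both antigens is probably suppressed. The treated cells might stimulate poorly, or residual drug might reach the T cells.

**Action.**

1. Find peptide and particle amounts that give comparable responses below saturation.
2. Repeat the assay with both antigens at each drug dose in each line, and measure uptake alongside. The peptide wells will reveal suppression without removing it.
3. Divide every treated response by the vehicle response for the same antigen and line.
4. Compare the particle ratio directly with the peptide ratio.

If the two fall alike, make no processing claim. If particles fall more or less than peptide and uptake cannot explain why, investigate that difference as a possible change in processing.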